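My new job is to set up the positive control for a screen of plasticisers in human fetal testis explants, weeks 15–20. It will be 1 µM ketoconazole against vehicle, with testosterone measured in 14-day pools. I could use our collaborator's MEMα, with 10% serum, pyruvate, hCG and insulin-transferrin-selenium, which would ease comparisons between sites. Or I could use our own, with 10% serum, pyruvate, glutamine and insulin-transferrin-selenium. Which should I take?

This control has to produce a visible drop, yet one medium has an activator of the same pathway built in. If enzymes are merely slowed, more upstream activation may keep the product flowing. That is the probable reason why hCG can wipe out significant suppression by ketoconazole.

I haven't much margin, either. At these ages the expected drop is only about 30–45%. If the collaborator's medium narrowed it, I'd reject runs of scarce tissue as failures, and might overlook weak inhibitors among the plasticisers too.

Would older tissue make enough testosterone unprompted? I couldn't deduce that, but it is known to do so in serum-containing medium pooled over two weeks.

So I'll use ours, with no hCG or LH, and reserve 1 IU/mL hCG for separate fragments as a test of responsiveness. Each fetus will supply vehicle and ketoconazole arms, both at 0.1% DMSO, and I'll collect all the medium every 48 hours. Since other labs have had mixed outcomes, I'll check paired suppression before screening anything. If our collaborator needs hCG, we'll try both arms with and without it, and accept it only if the drop survives.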